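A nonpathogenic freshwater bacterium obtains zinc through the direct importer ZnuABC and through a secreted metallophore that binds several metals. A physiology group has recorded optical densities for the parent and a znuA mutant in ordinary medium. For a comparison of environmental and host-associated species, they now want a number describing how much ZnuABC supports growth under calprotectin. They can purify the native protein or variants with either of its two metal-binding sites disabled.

A blank-corrected density reflects both a strain's baseline growth and the fraction retained under treatment. Dividing treated by untreated density isolates that fraction, R. The share lost without the importer is then D = 1 − R(mutant)/R(parent).

Now consider what sets D. The parent has two zinc routes, whereas the mutant relies on the metallophore. D therefore stays near zero while the metallophore meets demand and rises when it cannot.

Native calprotectin withholds zinc, manganese and ferrous iron. The zinc-only variant halves zinc capacity but also leaves the other metals free. If they impede the metallophore, the mutant loses its remaining supply while the parent still has ZnuABC. D can thus rise even though less zinc is bound.

It follows that D belongs to a particular metal environment. To describe growth against calprotectin, measure it with native protein, dose by dose, at fixed background metals. Interference is inferred from limited staphylococcal evidence, so check it here by comparing both variants at equal concentration. A defect exclusive to the zinc-only variant would point to the freed metals.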